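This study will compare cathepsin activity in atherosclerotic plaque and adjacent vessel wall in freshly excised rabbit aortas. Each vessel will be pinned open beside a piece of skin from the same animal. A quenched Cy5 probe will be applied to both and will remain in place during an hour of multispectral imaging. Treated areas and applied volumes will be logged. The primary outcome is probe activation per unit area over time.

**Rationale.** Intact and activated probe will be estimated separately. Residual emission from intact probe may differ in spectrum, yet a single dye reference would mostly score it as activity. Because liquid can collect beside raised plaques or run off them, subtracting an initial frame could leave errors in either direction.

**References.** All cubes will use identical settings, covering 630 to 850 nm in 10 nm steps. A pre-probe cube will provide each specimen's autofluorescence and the bare stage. The intact reference will be measured on skin immediately after application and compared with probe in a tube. Plaque will be avoided for this purpose because activation may begin quickly. The activated reference will be measured on plaque at the maximum of its time course. Site-matched autofluorescence will be subtracted from both.

**Estimation.** Once acquisition ends, the library will be frozen and each cube fitted by nonnegative least squares:

I(λ,t) = a(t)·Activated(λ) + u(t)·Intact(λ) + b(t)·Tissue(λ) + s(t)·Stage(λ).

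Only a will enter the outcome. It will be summed within each treated region, reduced by its pre-probe value, divided by area and plotted against time. Unequal applied volumes will also be divided out.

**Acceptance criteria.** After peak normalization, the difference between probe references must exceed replicate variation. Probe on skin must be assigned to the intact channel, and its activated signal must remain low while that of plaque increases. Paired segments given a hundredfold excess of inhibitor will test enzyme dependence, since a spectral shift could also reflect solvent or concentration. Rinsed segments will be reported separately, because washing may remove half or more of the signal.

**Sensitivity and fallback.** The spectral difference has limited support and may not hold for this probe, imager or tissue. Its benefit over baseline subtraction has not been quantified. Results will therefore be computed both including and omitting the intact component. If the references cannot be distinguished, or their weights fluctuate erratically in opposition, the primary analysis will use one dye spectrum with baseline subtraction and the inhibitor control.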